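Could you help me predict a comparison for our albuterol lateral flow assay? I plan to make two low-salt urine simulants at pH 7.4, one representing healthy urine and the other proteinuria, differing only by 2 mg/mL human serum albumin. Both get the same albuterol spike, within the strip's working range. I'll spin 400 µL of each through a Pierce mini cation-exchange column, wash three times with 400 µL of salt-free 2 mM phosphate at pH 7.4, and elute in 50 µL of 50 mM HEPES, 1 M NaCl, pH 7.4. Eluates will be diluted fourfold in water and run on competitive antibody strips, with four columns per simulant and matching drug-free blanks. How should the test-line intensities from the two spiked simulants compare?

The two spiked simulants should give about the same test-line intensity. Because the assay is competitive, both should be fainter than their drug-free blanks.

At pH 7.4, albuterol is mostly positively charged and binds the cation exchanger in low salt. Albumin has an isoelectric point near 5, so it is negatively charged, like the column, and mostly flows through. Albuterol also binds albumin only weakly, and 2 mg/mL is roughly a twentieth of the plasma concentration, so very little drug will leave with the protein.

Could enough albumin survive the washes to affect the strip? You load 800 µg. If roughly 20 µL remains after each spin, three 400 µL washes reduce the unbound carryover to nanograms. Even if 1% stuck to the column and then eluted, you would have only 8 µg in the final 200 µL, or 0.04 mg/mL. Strips are commonly blocked and run with albumin at far higher concentrations, and it doesn't compete for the anti-albuterol antibody, so that amount would not shift the line.

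The 1 M NaCl will release the drug similarly from both sets of columns. After dilution, both samples contain about 250 mM NaCl and at most twice the starting albuterol concentration, so any salt effect on the strips is shared. Expect the difference between simulants to fall within the scatter of your four columns, with equally strong lines from the two blanks.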